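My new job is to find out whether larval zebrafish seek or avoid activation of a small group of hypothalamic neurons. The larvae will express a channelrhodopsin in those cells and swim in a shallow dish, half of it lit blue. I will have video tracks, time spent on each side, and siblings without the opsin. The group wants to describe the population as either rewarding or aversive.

Before I pick either word, I need to know whether it holds across brightness. In two types of fly mushroom body output neuron, activation pushes light preference in opposite directions under dim and bright light, relative to controls. Nobody knows why, and I can't assume that fish do the same. But a single setting would give me no way to find out.

So I'll use several intensities, reaching down to dim light, with opsin-negative siblings at each. Larvae respond to light on their own, so my measure will be opsin-positive preference minus sibling preference at the same intensity. I'll write down irradiance at the larvae, pulse pattern and exposure time, since a dial percentage won't transfer to another rig.

The tracks will tell me whether swimming is intact. A larva immobilized on the lit side hasn't chosen it.

I'll test the genotype-by-intensity interaction before claiming that levels differ, and repeat any solitary effect in new larvae. If nothing shows anywhere, I'll verify the opsin. I'm ordering enough crosses for the full series, and will report a valence for each intensity that supports one.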